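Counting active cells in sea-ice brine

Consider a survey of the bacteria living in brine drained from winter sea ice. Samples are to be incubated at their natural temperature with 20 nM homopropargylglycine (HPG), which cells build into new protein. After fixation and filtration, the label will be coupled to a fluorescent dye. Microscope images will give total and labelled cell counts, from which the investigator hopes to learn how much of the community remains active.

The choice of dye chemistry strongly affects such a count. Among Southern Ocean prokaryotes, a conventional azide kit shows about half as many active cells as one containing picolyl azide and copper protectant. Chelation of copper by the picolyl group is the likely explanation, but other ingredients may contribute, so the formulation should be adopted whole. Doubling the copper or the conventional azide gives no clear improvement. Brine from winter ice is a close enough case to treat in the same way.

1. Prepare controls by killing cells before adding HPG, and carry them through every step with the live samples.
2. Collect the fixed cells on white polycarbonate and cut wedges. Do not embed them. In aged seawater, agarose applied before the click reaction doubles background, and omitting it is a cheap precaution for brine.
3. Immerse each wedge in 300 µl of kit mixture with 10 µM Alexa Fluor 488 picolyl azide and a 2:1 CuSO4/protectant mix giving 2 mM copper. Leave it for 30 minutes at room temperature in darkness, then rinse.
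4. Place the wedge cell-side down on a slide coated with 3% gelatine, let it dry and peel off the membrane. Transfer to glass makes the background of aged seawater samples about three times lower. Gelatine is preferable to freeze transfer, which can lose half the cells or more.
5. Stain with DAPI and check recovery against a count made before transfer. Expect about nine-tenths as a rough guide, although that figure applies to embedded, unclicked seawater filters. Examine the peeled membrane too, since fragments may inflate counts.
6. Photograph samples and controls at a single exposure. Two seconds and at least 800 DAPI-stained cells per replicate make a workable scheme.
7. Set a brightness threshold that leaves fewer than 2% of killed cells positive. Divide the live-sample cells above it by all DAPI-stained cells scored, and report this as the active fraction.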